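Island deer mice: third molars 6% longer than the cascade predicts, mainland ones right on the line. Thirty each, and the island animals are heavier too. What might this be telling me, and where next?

It could be a change in tooth shape rather than size. A third molar can exceed the prediction by length yet fall short by area, because widths can change differently along the row. Neither measure is established as better, so for now the result applies to length.

First I'll remeasure length and width blind, matching for wear. For length and area separately, I'll calculate each animal's departure, (M3 − 2 × M2 + M1)/M1, and a 95% interval for each population's mean. If the measures disagree, I'll report both and inspect width ratios.

If both show an enlarged island M3, my best bet is a modest shift in late tooth development, since M3 forms last and is especially responsive to growth conditions. Larger size alone shouldn't move mice off the line, but longer growth or richer food could affect both body and tooth.

Then I'll model the departures against population and jaw length, which is steadier than weight. If jaw length explains it within populations too, that suggests allometry. If an island effect remains, I'll try other island and mainland pairs in museum collections. Separating inheritance from nutrition would take rearing both stocks under the same conditions.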